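Bare carbon nanotubes withstand 400 °C in oxygen. Coat them with a polyamine, and they probably burn along with it. Call all the lost weight polymer and you overestimate the coating, even after subtracting a bare-tube blank.

Now ferment digested food with stool bacteria. Acids from the digest survive dialysis, for unknown reasons, and get credited to the microbes, since the water control never contained them. Both totals have a second source that the blank misses.

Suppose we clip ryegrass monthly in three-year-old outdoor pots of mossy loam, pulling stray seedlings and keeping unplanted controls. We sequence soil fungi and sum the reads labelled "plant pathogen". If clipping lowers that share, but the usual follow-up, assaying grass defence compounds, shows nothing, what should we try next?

Notice that we want to explain one ingredient, having measured a mixture. Whatever else enters a sum gets credited to that ingredient. Our polymer is the fungi attacking ryegrass, and our burning tubes are any fungi attacking moss, which carry the same label. Our water control is the unplanted pot, whose shade and moisture may support different inhabitants. We could be overstating pressure on the grass and hunting for defences that never changed.

The whole effect can come mostly from one fungus that probably lives on moss, and neither weeding nor its absence from unplanted pots excludes that. So return to the reads. Divide each taxon's difference between treatments by the guild's difference, and look up the leaders' hosts. Refit without the dominant taxon and any specialists on other plants, reporting both effect sizes. Resume the defence work only if the effect persists among plausible ryegrass pathogens.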